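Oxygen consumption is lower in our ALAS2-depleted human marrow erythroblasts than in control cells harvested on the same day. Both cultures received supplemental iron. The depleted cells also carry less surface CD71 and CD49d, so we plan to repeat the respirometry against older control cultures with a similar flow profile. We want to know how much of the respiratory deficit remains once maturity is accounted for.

A culture's mean signal is M = Σ p(s)m(s), where p(s) is the fraction of cells at stage s and m(s) is their signal. Reading lower M as greater maturity assumes that m(s) is unchanged. Heme deficiency with iron loading may lower m(s) for both markers, enough to outweigh a shift toward younger stages. CD49d thus cannot verify CD71, and older controls could widen the mismatch.

Estimate p(s) directly from blinded cytospins, using cell size and nuclear condensation. Check the resulting direction by differentiating with 1 mM 5-aminolevulinic acid, which should restore heme and mature forms if heme shortage caused a lag.

Respiration is also an average over stages, so its control needs a similar p(s). If depleted cells lag, harvest unsorted controls earlier, for example on day 4.5 against day 6, choosing the closest morphology that is no more mature. Calculate the remaining deficit as 1 − (depleted rate ÷ earlier control rate), using rates per cell.

Evidence for marker reversal is confined to one cell line and yields no correction factor, so your slides must determine the harvest.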